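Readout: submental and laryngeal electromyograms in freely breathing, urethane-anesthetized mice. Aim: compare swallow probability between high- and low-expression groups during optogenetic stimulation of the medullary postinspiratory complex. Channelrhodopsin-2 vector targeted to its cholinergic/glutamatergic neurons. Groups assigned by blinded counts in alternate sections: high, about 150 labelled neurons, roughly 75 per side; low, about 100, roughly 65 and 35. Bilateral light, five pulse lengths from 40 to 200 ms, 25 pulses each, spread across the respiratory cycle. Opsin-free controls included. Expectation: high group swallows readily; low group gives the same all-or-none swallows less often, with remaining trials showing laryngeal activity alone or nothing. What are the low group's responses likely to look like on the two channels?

Your expectation treats the low group as a weaker version of the high group, with two thirds as many neurons driving the same trigger. Since swallowing is all-or-none, that would give normal swallows less often, provided the drive still sometimes reaches threshold.

The loss is not evenly spread, though. The better side retains nearly 90% of the high group's count, while the other has under half. Counting alternate sections should not systematically create that imbalance, and bilateral light cannot correct it, because it only drives cells carrying opsin. Your groups therefore differ in symmetry as well as number.

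Could the better side trigger swallows alone? Stimulating one superior laryngeal nerve can, but that is a powerful, direct input to the swallow generator in the solitary tract nucleus. The postinspiratory complex helps coordinate swallowing with breathing, and need not have the same access. If its two sides must act together to recruit the generator, the side with 35 cells becomes limiting, and most or all trials could fall below threshold. Longer pulses and favourable respiratory phases might help, but neither recruits missing cells, and channelrhodopsin current declines during sustained light. Anesthesia makes the threshold harder still to reach.

Failure to swallow need not leave either channel silent, however. The labelled neurons will still fire and can excite upper-airway premotor circuits without launching the full sequence. Nothing in the targeting confines that output to laryngeal muscles, so submental activity could appear too. Such a response should begin with the light and track its duration, whereas a swallow runs its own course, with submental activation leading the laryngeal peak. Opsin-free controls would not expose this confusion, because both responses require opsin.

The counts cannot establish the threshold, but I would expect few or no true swallows in the low group, and mainly small, light-locked, nearly simultaneous activity on both channels. Before calculating swallow probability, score these responses as a separate category, using burst order and whether duration grows from 40 to 200 ms pulses.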